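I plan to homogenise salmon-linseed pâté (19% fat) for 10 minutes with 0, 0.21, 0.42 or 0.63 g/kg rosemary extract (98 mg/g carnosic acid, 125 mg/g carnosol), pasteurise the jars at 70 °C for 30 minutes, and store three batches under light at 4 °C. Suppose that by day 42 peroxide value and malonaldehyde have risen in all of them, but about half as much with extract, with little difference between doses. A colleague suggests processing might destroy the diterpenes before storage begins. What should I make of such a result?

The extract contains 223 mg/g of the two diterpenes, so the doses supply about 47, 94 and 140 mg/kg of pâté. Since these compounds favour the lipid phase and its interfaces, that corresponds to roughly 250, 490 and 740 mg/kg of fat. Even the lowest is a substantial antioxidant dose.

Some processing loss is plausible. Ten minutes of homogenisation introduces air, and carnosic acid oxidises readily in the presence of iron and lipid radicals. However, 70 °C for 30 minutes is mild for compounds that remain useful in baking and frying, and carnosic acid is partly converted to carnosol, which is itself an antioxidant. Losses would need to be nearly complete to leave the jars unprotected, which fits poorly with a halving of both oxidation markers. Heavy partial loss would also tend to separate the doses by exhausting the lowest first.

Alternatively, the extract could have acted only during processing, leaving a lower starting level of oxidation that persisted. That head start would have to account for a twofold difference after six weeks of illuminated storage in a highly unsaturated fat, which is less likely than continued protection. Comparing the rises from post-pasteurisation values would help distinguish the two. Lower peroxide and malonaldehyde together also argue against peroxides merely having decomposed faster.

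The result is best read as real, partial protection that has nearly plateaued by 0.21 g/kg. Once the readily intercepted radical chains are suppressed, more extract adds little, and light-driven oxidation can continue by routes that these phenolics control less well. The lowest dose is therefore sufficient for the benefit seen through day 42, and further gains are more likely from excluding light and oxygen. Measuring both diterpenes by HPLC before and after processing would quantify their survival, but the conclusion that the extract works does not depend on it.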